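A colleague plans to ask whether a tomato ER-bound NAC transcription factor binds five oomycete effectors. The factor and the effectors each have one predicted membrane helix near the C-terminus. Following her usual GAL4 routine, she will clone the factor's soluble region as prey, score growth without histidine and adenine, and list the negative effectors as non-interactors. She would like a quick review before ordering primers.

Growth in this assay reports what the cloned fusions can do, which may differ from what the whole proteins do. Lettuce LsNAC069 binds effectors selectively with both anchors intact, and loses genuine partners without its anchor region, which probably contributes a binding site or membrane proximity. Her tomato factor could be equally sensitive. She should keep both partners' anchors and native stops, remove any cleavable signal peptides, and place GAL4 domains N-terminally. A prey ending just before the helix belongs alongside, with expression blots and unrelated-protein controls. I recommend ordering primers for both preys.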